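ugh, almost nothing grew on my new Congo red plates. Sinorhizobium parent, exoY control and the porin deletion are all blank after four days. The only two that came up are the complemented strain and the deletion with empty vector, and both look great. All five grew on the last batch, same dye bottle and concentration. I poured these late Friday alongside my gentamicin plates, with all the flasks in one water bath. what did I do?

You almost certainly got gentamicin in the Congo red plates, either by adding it to the wrong flask or by swapping flasks in the bath. The only two strains that grew are the two carrying your vector, so assuming its marker is gentamicin resistance, that fits exactly.

To confirm, streak the parent and the empty vector strain on a leftover suspect plate and on a plate you know has no antibiotic. The parent should fail only on the suspect one. Put both on one of Friday's gentamicin plates too, because that batch may have missed its antibiotic. If the parent grows there, discard the batch and recheck anything you selected on it.

I'd repour now with the same dye and recipe rather than wait for the result, and rerun all five together, since the two that grew have no controls to be compared with. Tape-label the flasks before they go in the bath, and take each one out to add its supplements.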